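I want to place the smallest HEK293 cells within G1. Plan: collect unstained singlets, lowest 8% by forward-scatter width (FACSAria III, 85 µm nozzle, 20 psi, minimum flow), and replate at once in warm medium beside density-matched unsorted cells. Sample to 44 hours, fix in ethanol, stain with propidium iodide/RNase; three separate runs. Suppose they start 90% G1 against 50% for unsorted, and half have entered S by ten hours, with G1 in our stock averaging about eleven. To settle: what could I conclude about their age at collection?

The rise from 50% to 90% G1 shows that the gate enriches for G1, but propidium iodide cannot separate early from late G1. Position has to come from the wait before S phase.

If the gate took G1 cells regardless of age, they would start entering S immediately, and half would have done so in roughly five to six hours. Newborn cells would need about eleven. A midpoint of ten hours is close to the newborn expectation, which makes sense because cells are smallest just after division.

Could sorting have stalled older cells? The unsorted controls do not share that handling, but it would take a pause of roughly four to five hours to make a random G1 sample look this young. With low pressure, no DNA dye and immediate return to warm medium, a shorter lag seems more likely. The time course also helps, since a delayed mixture of ages would still enter S over a broad window, whereas a young cohort should move through S and G2/M more closely together. Cells sorted through an all-singlet gate would measure the lag if I needed a correction.

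Subtracting ten from eleven to get an age of one hour asks too much of the data, however. G1 length varies between cells, I would be comparing a median with a mean, and cells born small tend to spend longer in G1. That last effect and any recovery lag both make the cells look younger than they are. A shift of an hour or two would multiply a one-hour estimate while still leaving them early in an eleven-hour phase.

I could conclude that the fraction is enriched for early G1 cells, probably born within the few hours before collection, with about ten hours typically left until S phase.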